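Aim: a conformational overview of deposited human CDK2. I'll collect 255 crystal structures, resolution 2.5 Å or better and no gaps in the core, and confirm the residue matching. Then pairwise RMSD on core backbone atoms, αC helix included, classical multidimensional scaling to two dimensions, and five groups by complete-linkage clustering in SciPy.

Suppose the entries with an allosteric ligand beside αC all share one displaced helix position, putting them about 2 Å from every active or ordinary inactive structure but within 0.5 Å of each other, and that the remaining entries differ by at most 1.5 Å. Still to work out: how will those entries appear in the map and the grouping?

I'll start by comparing the merge heights. Complete linkage joins groups according to their most distant members, so the allosteric entries finish merging by 0.5 Å, the others finish by 1.5 Å, and the two sets meet only near 2 Å. They cannot mix at a five-group cut. Could that cut split the allosteric set? It would require the other structures to fit into three or fewer groups, each under 0.5 Å across. That seems unlikely for over two hundred structures spanning active and inactive states.

My other concern is that two axes might not be enough, since classical scaling weights a direction by both displacement and membership. If the active and inactive groups are similarly sized and roughly 1.2 Å apart, their split contributes about 255 × 0.6², or 90 Å². The allosteric entries sit about 1.9 Å off that line, contributing roughly 3.5 Å² each, or 35 Å² for ten. A competing motion with a standard deviation of 0.2 to 0.3 Å contributes roughly 10 to 23 Å². Somewhere around three to seven entries should therefore be enough to claim an axis. Only a very small set would risk being projected among the others, which the third eigenvector would reveal.

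I expect a compact, separate island, probably displaced along the second axis while the first separates active from inactive structures. It should form one of the five clusters and be the last to join the dendrogram, with the other four subdividing the remaining entries. I would give SciPy the condensed RMSD matrix for that clustering.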